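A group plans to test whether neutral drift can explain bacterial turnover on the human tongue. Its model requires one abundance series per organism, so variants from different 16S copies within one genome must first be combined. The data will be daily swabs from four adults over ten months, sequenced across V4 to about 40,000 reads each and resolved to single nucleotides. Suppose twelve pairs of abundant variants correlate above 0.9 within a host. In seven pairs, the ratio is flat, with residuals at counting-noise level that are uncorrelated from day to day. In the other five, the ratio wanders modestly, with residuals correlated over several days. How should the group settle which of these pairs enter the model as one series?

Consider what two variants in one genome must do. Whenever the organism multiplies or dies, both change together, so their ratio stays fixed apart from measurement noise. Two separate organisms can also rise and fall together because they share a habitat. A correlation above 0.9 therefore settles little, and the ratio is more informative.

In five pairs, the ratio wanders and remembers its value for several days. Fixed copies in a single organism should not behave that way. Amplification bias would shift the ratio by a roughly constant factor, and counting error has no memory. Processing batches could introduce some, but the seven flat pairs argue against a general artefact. More than one population may therefore contribute, but does each variant correspond to one of them? It need not. Related strains can carry the same two variants in different copy numbers, so a changing mixture of strains moves the ratio without either variant representing an organism of its own.

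Turn the question around for the seven. Would anyone merge a perfectly flat pair if its members belonged to different bacterial families? A shared habitat or close dependence would then be far more believable than a shared chromosome. Nothing stated so far excludes that, because nobody has looked at what the sequences are. The counts nominate candidates, and I cannot predict how many in either set will prove to be linked.

The group should settle all twelve by classifying the variants and searching for them in whole oral genomes, since a database with one 16S sequence per species would hide differing copies. Combine those with exact matches at distinct loci of one genome, and separate those that match different taxa well and each other's genomes poorly. Where similar variants lack a decisive genome, report the neutral fit with and without merging. I am confident in this procedure, while treating each merge as provisional for the hosts' own strains.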